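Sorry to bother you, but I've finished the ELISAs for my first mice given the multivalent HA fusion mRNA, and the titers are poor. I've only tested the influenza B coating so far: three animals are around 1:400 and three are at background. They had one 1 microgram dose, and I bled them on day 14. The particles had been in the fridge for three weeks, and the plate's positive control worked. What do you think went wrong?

Most likely nothing broke: day 14 after a single 1 microgram dose is early, and B is only part of that dose. If your protocol allows, boost at day 21 to 28 with fresh particles and bleed two weeks later. Meanwhile, test your sera against the other HAs, starting at 1:50.

- If everything is weak, suspect low dose or particle aging. Compare old and fresh particles for encapsulation and expression, and consider 3 to 5 micrograms next time.
- If the same three mice are negative for everything while the others respond well, suspect injection variability and have someone check your technique.
- If only B is weak, it may be less immunogenic or poorly folded. Should that persist after boosting, compare against a B-only mRNA before redesigning. In foldon-linked fusions, an upstream antigen can weaken the B response, so try B directly after the signal peptide if it isn't already there.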